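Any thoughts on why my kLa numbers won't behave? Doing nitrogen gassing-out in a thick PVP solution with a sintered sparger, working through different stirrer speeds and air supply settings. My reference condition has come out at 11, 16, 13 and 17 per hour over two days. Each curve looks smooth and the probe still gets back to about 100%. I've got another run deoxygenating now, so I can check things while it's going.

My best bet is that your reference starts with a different population of leftover bubbles each time. Thick PVP holds fine bubbles for a long while. Those left from nitrogen stripping soak up oxygen during reaeration, so you can get smooth curves and a normal endpoint with a kLa that depends on the previous run.

I'd check these in order:

1. Look for retained gas now. When stripping finishes, stop the gas and stirrer, shine a torch through, and compare the level with that of rested solution. Haze or a slowly falling level means trapped bubbles. Let them clear under a nitrogen blanket, and use the same stripping flow, speed and waiting time for every run.

2. Check the air delivery at switchover. Note flow and sparger back pressure, and how long they take to settle. Different pressures at the same flow suggest flooded pores, PVP deposits or a leak. Soap-test the fittings, wash the sinter in warm water if needed, and switch to preset air with a three-way valve.

3. Take the temperature and a sample. Stirrer heating and evaporation both change viscosity. Hold within about 0.5 °C, replace lost water, and compare pipette drain times each day.

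4. Inspect the probe tip. Clinging bubbles or a polymer film can distort the response while still allowing 100%. After this run, rinse it and time a transfer from deoxygenated to aerated, stirred PVP. A consistent 63% response within about 20 seconds is fine at your rates.

5. Refit the four curves while you wait. Use the same 20 to 80% window and each run's own plateau. The log of the oxygen deficit should be linear with time, and curvature suggests retained gas, poor mixing or a wrong plateau.

Then run three references back to back, aiming for agreement within about 10%. If drift remains, bracket every three or four settings with a reference and report values relative to it.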